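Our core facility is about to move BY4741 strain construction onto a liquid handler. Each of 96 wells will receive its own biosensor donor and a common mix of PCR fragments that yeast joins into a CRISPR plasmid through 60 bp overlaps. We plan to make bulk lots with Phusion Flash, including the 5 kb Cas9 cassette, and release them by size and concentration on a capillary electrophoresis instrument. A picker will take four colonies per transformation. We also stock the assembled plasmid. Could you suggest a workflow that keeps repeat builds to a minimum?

Put your effort into the common mix, since every well depends on it. Cas9 cassettes made with Phusion Flash assemble poorly in this strain, and the picker will happily collect colonies whose plasmids have a marker and origin but lack other components. Such gaps cost you more edits than polymerase errors do. Shortened fragment ends may be responsible, though that is unproven, and a peak near 5 kb will not resolve a few missing terminal bases.

Add a PCR to your lot release. For each plasmid fragment, design a pair of roughly 20-nucleotide primers matching the first and last bases of the full product, overlaps included. Leave the production primers out of this test, as they also amplify molecules that have no overlaps.

Have the robot set up three reactions per pair, containing diluted purified fragment, your assembled plasmid, or no template. An empty plasmid reaction or a product in the blank means the assay needs repair. With sound controls, release fragments that amplify and reject those that do not. The Cas9 lot is the one you should expect to reject.

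On a rejection, produce the plasmid fragments with PrimeSTAR GXL and repeat the release test. Its specification shows more errors, yet it yields around 1.5 times the proportion of integrants. If the test will not fit your schedule, simply make every plasmid lot with GXL. Change the enzyme before considering redesigns, since extra primer bases or two Cas9 halves are unlikely to improve integration. Your 96 donors can still be made with Phusion Flash.

For the transformation, start from 50 fmol of each plasmid fragment and 500–1000 ng of donor, with lithium acetate and PEG, and heat shock at 42 °C for 45 minutes.

Genotype all picks, because released lots still give some partial plasmids, and track edited picks over total picks. If this remains low, amplify across the plasmid junctions in the negatives. Where plasmids are complete, review the guide, donor and target site. Where one fragment keeps dropping out, begin by replacing that lot.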